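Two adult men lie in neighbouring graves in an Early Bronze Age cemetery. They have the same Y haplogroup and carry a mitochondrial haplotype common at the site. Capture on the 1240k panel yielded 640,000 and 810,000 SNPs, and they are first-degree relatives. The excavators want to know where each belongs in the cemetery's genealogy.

Most analysts would read lcMLkin's k0, the fraction sharing no allele by descent, expecting zero for father and son and 0.25 for brothers. Yet overestimation can carry a father and son into a clean sibling cluster, even above 500,000 SNPs. The frequency and cause are unestablished, so derive a routine check from inheritance itself.

Draw one allele from each man at each SNP, and let unrelated alleles differ at rate b. Where one copy is shared, both draws hit it with probability 1/4, giving mismatch 0.75b. Where two are shared, the draws hit the same copy with probability 1/2, giving 0.5b.

A father transmits one copy everywhere, so that profile is flat at 0.75b. Brothers share zero, one and two copies in proportions 1:2:1. Their mean is also 0.75b, so the difference lies in their long plateaus. To resolve these, enlarge 1 Mb windows until sqrt(p(1−p)/n), with mismatch p over n SNPs, falls well under 0.25b.

It also follows that ancIBD segments above 12 cM, called after separate GLIMPSE imputation, cover almost all the autosomes for father and son, but roughly three quarters, in more fragments, for brothers. Assign generations only when both patterns agree, whatever k0 says.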